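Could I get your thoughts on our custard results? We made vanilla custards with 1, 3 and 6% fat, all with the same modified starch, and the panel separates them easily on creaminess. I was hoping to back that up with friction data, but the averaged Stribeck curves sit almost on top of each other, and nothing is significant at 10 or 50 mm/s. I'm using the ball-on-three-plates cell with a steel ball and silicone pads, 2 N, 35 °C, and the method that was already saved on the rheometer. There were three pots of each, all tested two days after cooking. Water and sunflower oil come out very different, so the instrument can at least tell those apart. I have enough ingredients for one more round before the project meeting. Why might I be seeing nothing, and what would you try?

My best bet is that the starch paste is masking the fat. At 10 and 50 mm/s, thick custard can partly separate the surfaces, whereas saliva thins it in the mouth and helps release fat. Water versus oil is a much easier test.

I would work in this order:

1. Inspect the individual curves and saved method before cooking again. Friction that is low and rising with speed suggests a viscous film, so sweep from about 0.1 to 100 mm/s and look below 10. Also check whether the method has a long run-in, discards the first sweep or pools several. Shear and warmth can break down thickened emulsions, so different fat levels may look alike by the second sweep. This may matter less with your shared starch base, but to check, average each sweep separately across fresh loadings and see whether the first separates the custards.
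2. Check whether friction drifts with run order. Silicone absorbs oil, including your sunflower control, so use fresh pads and a cleaned ball each time.
3. Pilot the 1% and 6% custards, using leftovers or small portions, at 1 N. Test with and without saliva or amylase solution, starting at one part to four parts custard, mixed for 30 seconds. Include a water control for dilution.
4. Spend the remaining ingredients on the best condition, ideally as three small independent cooks per recipe, tested in random order. Pots from one cook only show variation within that batch.

If the curves still overlap, measure viscosity at 50 s⁻¹ and have the panel retaste with nose clips. Their creaminess may come from thickness or aroma, which is a useful result for the meeting.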